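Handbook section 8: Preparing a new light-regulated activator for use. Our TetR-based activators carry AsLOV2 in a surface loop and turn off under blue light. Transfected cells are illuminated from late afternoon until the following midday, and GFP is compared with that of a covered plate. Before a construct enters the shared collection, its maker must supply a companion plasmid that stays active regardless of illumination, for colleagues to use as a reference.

1. Build Q513L first, using full-length phototropin numbering. It disrupts the relay from flavin to Jα helix. The customary C450V blocks adduct formation yet can retain around twentyfold switching overnight. C450A blocks the same step, so don't presume it is safer.
2. Plate the mutant, the parent and the activator without AsLOV2, both lit and covered. Use the working intensity and duration, because long exposures may magnify a leak.
3. Keep the parent's whole detection range. C450V and the nominally lit I532E/A536E, if included, may move tenfold or more.
4. Calculate (dark − background)/(light − background), taking background from untransfected cells, since autofluorescence compresses ratios.
5. Require a ratio near one and output resembling the covered parent's. Dead protein passes the first test alone.
6. If the mutant responds while the insert-free activator doesn't, suspect residual switching before phototoxicity.

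This preference rests on one construct in HEK293T cells, and other laboratories have had mixed outcomes. Repeat these checks for every fusion before depositing it.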